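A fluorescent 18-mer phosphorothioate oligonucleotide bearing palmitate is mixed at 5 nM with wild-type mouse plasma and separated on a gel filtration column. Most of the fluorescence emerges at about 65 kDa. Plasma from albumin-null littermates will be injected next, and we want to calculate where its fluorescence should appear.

At trace probe levels, each carrier holds bound probe equal to free probe times w, where w = C/Kd and C is its binding-site concentration. Dividing by total probe gives its share, w/(1 + Σw).

Deleting albumin's term therefore favors the largest remaining weight, so rank every carrier, including backbone binders. Histidine-rich glycoprotein, at micromolar concentration and low-nanomolar Kd, can outweigh lipoproteins severalfold. Because it is albumin-sized, expect the peak to stay at 60–80 kDa. That position identifies neither protein. Evidence for this candidate is thin, so test it by depletion and add-back.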